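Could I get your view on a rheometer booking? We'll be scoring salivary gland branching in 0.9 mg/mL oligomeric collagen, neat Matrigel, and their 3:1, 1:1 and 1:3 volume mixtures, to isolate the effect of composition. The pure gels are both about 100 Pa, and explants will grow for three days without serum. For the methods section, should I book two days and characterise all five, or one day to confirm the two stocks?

The shorter booking relies on interpolating between two endpoints. That works for quantities that add in proportion, such as protein content. The elasticity of a network rises and falls much more sharply than its concentration, so when two networks dilute each other, the line between the endpoints can bow downward.

Your 1:1 mixture halves the collagen, which by itself cuts the storage modulus some four- to eightfold. Half-strength Matrigel probably can't repay that loss, and may hinder fibrils from joining. Testing only the stocks would let you describe all five gels as 100 Pa, and attribute to composition a branching difference that might come from softness.

Take the two days. The pattern to anticipate is little change at 25% Matrigel, followed by values below both pure gels at 50% and 75%. It is known from only one formulation, so your minimum may sit elsewhere. Run at least three samples of each from the lot that you'll culture in, polymerising on the plate for 30 minutes at 37 °C and reading at 1 Hz and 1% strain. Where a mixture proves softer, regard its branching scores as confounded, or remake it from a stronger collagen stock at a final 0.9 mg/mL and put it back on the rheometer.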